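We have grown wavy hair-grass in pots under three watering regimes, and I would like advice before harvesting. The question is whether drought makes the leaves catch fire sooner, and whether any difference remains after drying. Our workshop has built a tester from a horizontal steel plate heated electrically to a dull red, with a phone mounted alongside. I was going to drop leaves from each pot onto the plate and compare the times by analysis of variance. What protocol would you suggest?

The most useful change is to hold the leaves clear of the plate. Hair-like blades heat so rapidly that contact may light them while you are still letting go. Your analysis would then compare handling times and could miss a real drought effect. Neither more pots nor slow-motion video is likely to recover it.

1. Mount wire mesh with 2-mm openings roughly 1 cm over the steel.
2. Put a thermocouple at the unloaded mesh and aim for 370–400 °C, keeping vertical airflow steady at 0.1 m/s. These values come from limited experience with epiradiators, so your plate may need another gap.
3. Prepare 0.2 g portions in 2-cm lengths. Less may not light, and more lets pile height affect the result.
4. Try spare material at both extremes: the finest dried leaves and the thickest fresh, well-watered ones. Widen the gap if the former flame immediately, and narrow it if the latter merely smoulder. You want delays of seconds, comfortably longer than loading takes. Use the resulting geometry for every treatment.
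5. Divide each pot's harvest. Seal one part and test it within 48 hours. Weigh the other, dry it at 70 °C for at least 48 hours, and reweigh it before testing.
6. Record at 25 frames per second or more. Divide the number of frames between placement and first flame by the frame rate.
7. Calculate moisture as (fresh mass − dry mass)/dry mass, and its effect as fresh delay minus dry delay. Comparing the dried portions shows whether watering matters beyond water content.

Let the variance among pilot pots determine replication. Before running the analysis, plot the delays and make sure they are not crowded against the shortest time you can resolve. Published values are comparable only if sample position, temperature and ignition source match, and claims about how entire tufts burn will require burning entire tufts.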